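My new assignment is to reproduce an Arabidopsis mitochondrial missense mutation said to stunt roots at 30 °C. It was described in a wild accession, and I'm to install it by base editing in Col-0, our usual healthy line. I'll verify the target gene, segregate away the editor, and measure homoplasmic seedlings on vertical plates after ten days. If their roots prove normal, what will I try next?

I notice that I'd be transferring one change and expecting the behaviour of a whole genome. If a defect takes two variants, with the second causing no symptoms alone, the original discoverers need never have known that it was involved. Anyone starting from other material could lose it just as unknowingly.

Col-0 supplies every other mitochondrial gene in my plants. Normal roots might mean only that it lacks something the wild accession has, and I'd be wrong to write off the mutation. Pollinating my mutants with that accession would bring in nuclear variants, but leave the maternally inherited mitochondria unchanged.

For plants this is just a hypothesis. The firm example is Drosophila CoI T300I, which is lethal at high temperature with CoIII leucine 109 and rescued by the proline that most stocks have. Remaking it successfully depends on matching the mother's mtDNA to the original.

So I'll compare all mitochondrial coding sequences between Col-0 and the wild accession, and may as well do that before editing. If they differ, I'll remake the mutation in the original maternal lineage, use those plants as seed parents, and backcross with Col-0 pollen alongside unedited controls. On a few pilot plates, a mitochondrial partner should show itself as stunting confined to mutants with the wild accession's cytoplasm.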